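A mouse brain section stays blank with two antibodies, one against a long proline-arginine repeat protein and one against its tag. Yet denatured extracts contain the protein. Both stains need enough accessible target, and the protein possibly folds out of their reach.

Similarly, two surveys that use antibodies to pull down a protein with its bound DNA can overlook the same occupied sites. Machinery at the start of genes possibly obstructs both. In each case, the second test inherits the first one's blind spot.

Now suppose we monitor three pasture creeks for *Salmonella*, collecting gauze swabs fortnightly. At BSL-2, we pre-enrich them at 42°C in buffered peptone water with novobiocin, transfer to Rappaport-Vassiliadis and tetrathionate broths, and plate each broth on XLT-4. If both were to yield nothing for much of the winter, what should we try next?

Ask what the two routes demand in common, because anything that cannot meet a shared demand disappears from both. The stains and the DNA surveys require a target that antibodies can reach. Our cultures require growth in a harsh selective liquid, which water-stressed cells possibly cannot tolerate. A third such broth might just repeat the mistake, and we would announce a winter disappearance that never occurred.

Both broths can in fact miss *Salmonella* that grows straight from the pre-enrichment. So next, streak that pre-enrichment onto XLT-4 on transfer day. Incubate at 37°C, read at 24 and 48 hours, and confirm suspect colonies by agglutination or PCR. Keep the broths, and compare seasons only where all three routes were run. Count a confirmed isolate from any route as positive, and write "not detected" only when all three fail.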